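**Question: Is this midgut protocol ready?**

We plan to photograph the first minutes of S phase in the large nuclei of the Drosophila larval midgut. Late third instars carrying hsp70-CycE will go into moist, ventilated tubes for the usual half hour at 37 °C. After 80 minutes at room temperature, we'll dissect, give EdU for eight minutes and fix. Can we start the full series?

**Best answer**

Your switch is set near its maximum, with no intermediate setting for comparison. Useful output often peaks before the input does, because a hard push sets other processes going. Makers of porous polymer beads meet this when they disperse a solvent mixture in water: adding more enlarges the pores only up to a point, then shrinks them, possibly because slow hardening lets the pore-forming material escape.

Your input is heat, and your useful output is nuclei starting together. Severe heat activates hsp70 but also shuts down most other transcription. I suspect that at 80 minutes you would find few starters, and that waiting longer would give mixed stages.

That is what happens in salivary glands, where 37 °C delays and spreads entry, probably because transcription returns unevenly. For glands, use larvae about to pupate, whose natural S phases are mostly over, pulse for 30 minutes at 35 °C, and dissect 70–90 minutes later.

Those numbers aren't established for midgut, so run a pilot first. Compare 35 °C, 37 °C and no shock, sampling every ten minutes from 60 to 100, and longer if necessary. Choose the temperature and earliest time that give mostly early patterns above the unshocked background.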